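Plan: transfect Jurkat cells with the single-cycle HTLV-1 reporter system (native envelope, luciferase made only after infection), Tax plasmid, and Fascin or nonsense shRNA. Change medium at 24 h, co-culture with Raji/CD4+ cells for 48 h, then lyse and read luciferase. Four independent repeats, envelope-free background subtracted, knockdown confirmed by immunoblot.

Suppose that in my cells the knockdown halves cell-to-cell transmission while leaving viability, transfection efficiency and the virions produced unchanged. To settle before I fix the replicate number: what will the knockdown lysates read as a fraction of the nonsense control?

The signal begins as reporter RNA in the transfected Jurkat cells. In this system, the luciferase gene is reversed and interrupted by an intron, so it becomes functional only after splicing, packaging, entry and reverse transcription. Donor cells therefore contribute essentially no luciferase directly from the plasmid, even though they are lysed with the targets. Any small leak is removed by the envelope-free subtraction. With transfection, viability and virion production unchanged, both arms start with the same supply of reporter particles.

Those particles can pass across a cell contact or escape into the medium. Cell-free infection would add a signal that the knockdown might not affect, pulling the ratio towards one. If it supplied a fifth of the control signal, the ratio would be 0.6. However, free particles bearing the native HTLV-1 envelope are very poorly infectious, and the medium change discards the early ones, so this contribution should be slight.

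Some particles could also infect neighbouring Jurkat cells, including during the first 24 h, before the knockdown is fully established. That signal would survive both the medium change and the subtraction. It would again need to be a sizeable share to matter, whereas production is still building up during that period and Raji/CD4+ cells are much more efficient targets in this system. Later transfer between Jurkat cells is itself cell-to-cell transmission.

After entry, each successful infection yields a reporter copy that cannot spread further. The Raji cells were not transfected with shRNA, so their luciferase output per infection should be the same in both arms, and the summed light is proportional to the number of infections within the luminometer's linear range.

The knockdown lysates should therefore read about 0.5 of the nonsense control after background subtraction. The replicate number can be planned around a twofold difference, with no correction for dilution of the effect.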